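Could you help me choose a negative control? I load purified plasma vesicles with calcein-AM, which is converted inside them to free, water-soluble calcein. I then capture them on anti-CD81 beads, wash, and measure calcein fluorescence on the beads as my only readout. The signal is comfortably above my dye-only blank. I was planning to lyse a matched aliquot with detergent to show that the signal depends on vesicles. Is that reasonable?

Go ahead and lyse the matched aliquot with detergent, then capture, wash and read it beside the untreated sample and a detergent-matched blank. Expect fluorescence to fall toward the blank once lysis is complete.

A detergent control can mislead when the readout pairs two surface proteins. There, Tween-20 can raise the signal, probably because fragments keep both markers, and extended sonication is the better choice. Your readout is soluble dye held in by a sealed membrane. Opening that membrane lets the dye wash away, even if fragments still bind the beads.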